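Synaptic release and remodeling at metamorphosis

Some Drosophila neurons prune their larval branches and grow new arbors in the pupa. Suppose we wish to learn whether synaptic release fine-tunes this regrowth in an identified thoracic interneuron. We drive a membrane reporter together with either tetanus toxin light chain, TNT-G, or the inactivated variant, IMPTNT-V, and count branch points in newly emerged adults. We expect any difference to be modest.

A modest effect calls for a third group, carrying the driver and reporter alone in the same genetic background. The reason is that IMPTNT-V is not guaranteed to be inert. It can alter branching slightly, and whatever change it shares with TNT-G vanishes when one is subtracted from the other. Residual activity is a suspected cause, although the evidence is sparse and confined to one cell type.

Count dendrites and terminals separately in all three groups, checking that brightness is comparable. For each compartment, calculate three differences with confidence intervals. Active minus reporter-only measures the whole change. Inactivated minus reporter-only measures what the control does by itself. Active minus inactivated measures the remainder, which is all that the original design could show.

Regard the control as neutral only when the second interval excludes biologically important shifts. Should the control lie a third of the way from baseline to the active toxin, the original design would miss a third of the change. Finally, repeat with Kir2.1 before crediting neural activity, since the toxin could affect growth directly through vesicle trafficking.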